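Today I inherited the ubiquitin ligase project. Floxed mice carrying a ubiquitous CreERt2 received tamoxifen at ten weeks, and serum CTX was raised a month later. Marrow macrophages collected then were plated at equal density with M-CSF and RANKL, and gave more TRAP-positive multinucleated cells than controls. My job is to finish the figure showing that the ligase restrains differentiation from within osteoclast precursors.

Data like these arise when cells lose a gene and then spend weeks in an animal whose other tissues have lost it too. Altered stroma, cytokines or hormones can prime precursors or change their share of the marrow. Equal plating does not undo that, and more mice would only repeat it. The whole difference could have been carried into the dish, so I need the deletion to happen after harvest.

I will grow macrophages from floxed CreERt2 mice and Cre-negative littermates, none ever given tamoxifen. Each preparation gets divided between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours before RANKL, with adjustments if deletion or viability is poor. I will verify loss of the ligase by immunoblot or genomic qPCR, since a sensitive reporter can exaggerate recombination.

Then I will count TRAP-positive multinucleated cells, assay secreted TRAP and measure hydroxyapatite resorption. M-CSF alone is my negative control, and I need a submaximal RANKL dose so that an increase has room to show.

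For each readout, the intrinsic effect is (treated minus vehicle in Cre-positive cells) minus (treated minus vehicle in Cre-negative cells). I will set its confidence interval beside the increase in the inherited cultures. A matching increase supports the proposed figure. An interval near zero that excludes that increase, with efficient deletion, points towards other cells, which lineage-restricted Cre lines could locate. It would still leave open a role in earlier progenitors or one needing signals my medium lacks, and I would delete paralogues together before dismissing the family.

Evidence for this carry-over comes from one kinase family in mice, so I cannot guess the odds for our ligase. For now, my legend will say that knockout marrow has greater osteoclast-forming capacity, which could reflect either the precursors' genotype or their former surroundings.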